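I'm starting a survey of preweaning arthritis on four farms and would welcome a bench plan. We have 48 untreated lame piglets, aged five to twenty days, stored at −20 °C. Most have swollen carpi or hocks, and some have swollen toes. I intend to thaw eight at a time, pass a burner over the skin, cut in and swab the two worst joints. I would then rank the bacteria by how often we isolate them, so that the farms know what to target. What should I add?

The most valuable addition is 70% alcohol before the burner. Flaming briefly leaves survivors among the bristles and in skin creases, and thawing lets their numbers rise. Your ranking could end up reflecting skin residents as much as joint pathogens. With heat alone, be prepared for most cultures to be mixed. With alcohol too, plan on something nearer a third, which is still enough that you need control joints.

1. Thaw each batch in the cold, and do the joints before opening the chest or abdomen.
2. Pick your two worst joints and, if there is one, an opposite joint that appears normal. Always take this control first.
3. Clean off any dirt and wet the overlying skin with the alcohol.
4. Allow it to evaporate, and put the container and used wipes far from the burner.
5. Flame for 2–4 seconds.
6. Cut in with a fresh sterile blade for every joint.
7. Rub the synovial membrane, keeping the swab clear of the incision's edges. Dispatch it in Amies medium that day.
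8. Lay the joint open and describe the lesions.

Starting with your first eight piglets, calculate mixed cultures divided by joints sampled, split by affected versus control and by joint type. Toes and fetlocks will probably be worst. This check matters because the evidence for the alcohol step is limited, and mixed growth is only an indirect sign of contamination. If the fraction stays high, consider aspirating future cases under sedation or just after euthanasia.

Replace your simple ranking with each organism's frequency in affected joints set beside its frequency in controls. Many controls will grow something, and a few may be truly infected, since these piglets often have several joints involved. Base your advice on known pathogens that are clearly commoner in joints with lesions and give moderate or profuse pure growth. Send uncertain cases for histology.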